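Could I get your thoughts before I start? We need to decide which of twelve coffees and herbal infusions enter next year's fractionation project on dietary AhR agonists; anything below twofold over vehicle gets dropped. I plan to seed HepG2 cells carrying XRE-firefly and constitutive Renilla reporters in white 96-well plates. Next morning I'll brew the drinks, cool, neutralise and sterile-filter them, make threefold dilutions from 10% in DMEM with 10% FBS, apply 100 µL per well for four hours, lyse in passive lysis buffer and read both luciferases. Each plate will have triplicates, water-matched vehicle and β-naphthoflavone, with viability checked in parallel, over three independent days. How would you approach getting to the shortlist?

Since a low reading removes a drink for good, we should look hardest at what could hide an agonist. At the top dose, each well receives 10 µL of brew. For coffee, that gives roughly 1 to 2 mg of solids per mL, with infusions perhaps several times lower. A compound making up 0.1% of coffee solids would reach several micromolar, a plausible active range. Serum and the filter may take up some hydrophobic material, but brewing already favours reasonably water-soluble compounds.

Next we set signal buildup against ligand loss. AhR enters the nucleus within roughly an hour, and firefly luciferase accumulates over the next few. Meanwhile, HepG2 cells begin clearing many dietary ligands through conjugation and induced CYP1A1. Four hours is therefore a sensible window. What else do the cells receive during it? At least 90 µL of each dose is fresh medium, which we have assumed is inert. If it stimulates AhR, a drink must double an already raised signal. Matched vehicle and Renilla would not undo that, and a response to potent β-naphthoflavone would not prove that weaker agonists are detectable.

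Reasoning takes us only as far as that possibility, and the rest comes from a limited set of experimental results. Fresh DMEM can raise HepG2 reporter activity by orders of magnitude over PBS, even when stored dark, while 10% FBS removes an unpredictable part of that signal. The size may differ in your cells, but we risk dropping active drinks. Pure adult human serum is nearly as quiet as PBS, yet can favour different agonists.

I would seed normally, rinse gently, and expose for four hours to the dilution series in PBS, adding a vehicle triplicate in DMEM with FBS to check the baseline gap. Before dropping any drink, retest it in pure adult human serum, always judging twofold against vehicle in the same fluid.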